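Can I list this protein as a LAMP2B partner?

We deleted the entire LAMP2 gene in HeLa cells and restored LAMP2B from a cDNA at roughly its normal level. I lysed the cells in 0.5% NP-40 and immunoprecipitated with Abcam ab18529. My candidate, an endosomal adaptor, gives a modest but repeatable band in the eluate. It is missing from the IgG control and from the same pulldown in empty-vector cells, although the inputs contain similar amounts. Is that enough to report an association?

Best answer: Yes, you can report that the adaptor co-precipitates with LAMP2B.

The time to hesitate over ab18529 is when the lysate also contains LAMP2A. The antibody can bring down a substantial amount of that isoform, so a weak band may represent a LAMP2A partner, such as CD63 or Alix. An IgG control cannot reveal this. In wild-type cells, you would need to blot the eluate for LAMP2A and repeat the pulldown in a LAMP2A knockout.

Your cells, however, have lost the whole gene, and a LAMP2B cDNA cannot be spliced to make LAMP2A. There is no LAMP2A for the beads to collect, so those extra experiments would tell you nothing. Your empty-vector control also shows that recovery of the adaptor requires LAMP2B.

Go ahead with the normal figure, showing input, IgG and specific pulldown lanes for the rescued and empty-vector cells. State the cell background, expression level and detergent. As with any pulldown from a lysate, describe the result as an association, since another protein could bridge the two.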